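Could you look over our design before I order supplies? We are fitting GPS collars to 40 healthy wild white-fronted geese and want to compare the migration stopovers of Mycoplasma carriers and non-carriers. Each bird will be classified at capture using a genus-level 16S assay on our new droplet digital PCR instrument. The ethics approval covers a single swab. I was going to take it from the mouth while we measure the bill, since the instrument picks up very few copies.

Take that swab from the cloaca, amending your approval if necessary. Digital PCR can only count what reaches the tube. Even in thriving wild geese, mycoplasmas are found mainly at the vent, so sampling through the mouth would probably put most carriers in your non-carrier group and blur any difference in stopovers.

At collaring, gently turn a sterile synthetic swab against the cloacal wall, 1–2 cm in. Chill it in a medium compatible with your assay, and have it at −20 °C or below by evening. Run an internal amplification control, because faecal material can inhibit droplets too.

Follow positives with assays for M. anserisalpingitidis, your priority, plus M. anseris, M. anatis and M. cloacale. Verify some of the first by partial rpoB sequencing, and sequence a conventional 16S product from anything left unnamed.

There is little evidence from live birds, so ask to swab a subset at both ends and compare how many are positive at just one. Label your groups by cloacal DNA detection at capture, which does not imply illness.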